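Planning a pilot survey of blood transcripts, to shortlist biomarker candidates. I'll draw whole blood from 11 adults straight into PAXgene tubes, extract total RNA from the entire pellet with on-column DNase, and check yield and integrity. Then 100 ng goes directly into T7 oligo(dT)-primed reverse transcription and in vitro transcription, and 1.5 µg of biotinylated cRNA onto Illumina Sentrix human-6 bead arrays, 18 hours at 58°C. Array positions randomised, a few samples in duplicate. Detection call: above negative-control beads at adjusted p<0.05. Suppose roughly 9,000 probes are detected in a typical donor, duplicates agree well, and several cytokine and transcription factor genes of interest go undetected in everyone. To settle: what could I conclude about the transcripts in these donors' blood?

Let's follow what goes into the tube. PAXgene lyses everything, so our pellet includes reticulocyte RNA, and globin typically makes up roughly half or more of the mRNA. It is polyadenylated, so oligo(dT) priming and T7 amplification carry it straight through.

Is that enough to matter? Much of our 1.5 µg will be globin cRNA, leaving less of everything else, while its nonspecific binding can raise background. Abundant transcripts survive this, but a twofold or so loss of signal relative to background can push rare ones below detection. Cytokine and transcription factor messages often sit right there. Good integrity and matching duplicates don't reassure us, because each duplicate carries the same globin load.

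So we can conclude that the roughly 9,000 probes represent a reproducibly detectable, relatively abundant subset of blood transcripts. We cannot conclude that the undetected genes are unexpressed or poor biomarkers. Some may really be nearly silent, but we are probably missing many expressed genes, plausibly thousands of probes as a rough estimate. Before shortlisting, we should deplete globin mRNA from the total RNA before labelling, compare with untreated aliquots from a few donors, and check the genes of interest by RT-qPCR.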